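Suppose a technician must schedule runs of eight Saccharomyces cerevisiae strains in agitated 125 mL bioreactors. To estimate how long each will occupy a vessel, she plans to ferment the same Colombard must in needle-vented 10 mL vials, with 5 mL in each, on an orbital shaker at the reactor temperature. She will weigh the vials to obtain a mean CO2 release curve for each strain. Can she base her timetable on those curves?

She can, and the vials should stay on the shaker.

Agitation becomes a concern in such vials when the aim is to get the closest possible replicates or to compare end products. Static 5 mL cultures repeat better than shaken ones, although laboratories differ on this, and anyone relying on the advantage should compare the two locally. Shaking combined with a 3 mL fill also gives far more acetic acid and acetaldehyde than wine contains.

This technician, however, wants to predict the kinetics of an agitated vessel. Shaken 5 mL vials resemble agitated 125 mL bioreactors in their mean kinetics and, except for the lag phase, in their repeatability. Static vials would ferment more slowly and lead her to book the reactors for too long.

She should weigh replicate vials at inoculation and at regular intervals afterwards. Dividing each cumulative mass loss in grams by 0.005 L gives the CO2 released in g/L. She can then average the curves for each strain, note when they level off, and book the reactors accordingly.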